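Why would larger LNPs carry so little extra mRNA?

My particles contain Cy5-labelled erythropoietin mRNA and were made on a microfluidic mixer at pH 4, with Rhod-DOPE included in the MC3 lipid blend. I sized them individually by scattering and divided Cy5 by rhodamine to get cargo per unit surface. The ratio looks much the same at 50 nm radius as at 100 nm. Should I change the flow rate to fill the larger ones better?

Leave the mixer alone for now, because evenly filled particles should give that result. Your denominator very likely measures volume. Negatively charged Rhod-DOPE is thought to be swept into the core with the mRNA when acid makes MC3 positive, although this mechanism hasn't been tested directly. Both signals then grow as r³, and size cancels.

Check the slope of log rhodamine versus log radius after correcting for any evanescent dimming. About 3 means volume, and about 2 means area. To get cargo per unit surface, put the fluorophore on the PEG-lipid.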